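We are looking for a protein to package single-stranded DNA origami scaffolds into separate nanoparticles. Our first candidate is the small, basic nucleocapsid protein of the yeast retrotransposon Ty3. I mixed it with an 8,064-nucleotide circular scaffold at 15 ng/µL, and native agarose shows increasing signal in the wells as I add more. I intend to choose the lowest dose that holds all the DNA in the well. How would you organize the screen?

Selecting for well retention will probably select clumps. The particles you want may run faster than the naked scaffold, because shrinking a loose coil can outweigh added mass and lost charge. Mature HIV-1 NCp7 does this to dilute circles, but the evidence beyond it is thin, so establish your own thresholds.

Above all, lower the DNA to 1 ng/µL, about 3 µM nucleotides. Incubate for 30 minutes at 37 °C in 100 mM NaCl and 1 mM magnesium, pH 7.4. Try 0.05–1 µM protein alongside a blank. This brackets the NCp7 optimum of one protein per 8–10 nucleotides. Keep the circles intact, since linear strands favour clumping, as do surplus protein, low salt and omitted magnesium.

Separate on 25 cm of 1% agarose in 0.5× TBE at 3 V/cm for 17–18 hours, then stain. Shortlist doses giving a fast band with little trailing smear. A slower band suggests coating alone. Finally, test whether diluting protein and scaffold together favours the fast band, and verify separate particles by atomic force microscopy.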